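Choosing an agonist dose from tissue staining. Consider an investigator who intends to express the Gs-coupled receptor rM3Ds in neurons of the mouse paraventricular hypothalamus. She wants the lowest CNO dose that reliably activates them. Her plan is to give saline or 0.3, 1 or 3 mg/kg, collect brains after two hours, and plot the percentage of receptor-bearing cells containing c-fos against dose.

Gs signalling can occur without detectable c-fos induction. In mouse AgRP neurons at two hours, Gs-DREADD activation raises phosphorylated CREB (pCREB) while c-fos stays flat. Fos might require an additional signal, or its protein might accumulate at another time. Should paraventricular neurons share this behaviour, a c-fos curve would make effective doses look useless.

She should first stain for both markers, favouring pCREB, in about three CNO-treated and three saline-treated mice. She should then build the curve on a marker that responds, and choose the lowest dose that reliably exceeds saline and reporter-only CNO controls.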